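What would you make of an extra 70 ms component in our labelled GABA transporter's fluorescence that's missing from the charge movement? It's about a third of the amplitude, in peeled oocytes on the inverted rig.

My first suspicion is the contact with the glass. Your fluorescence comes from the underside, while charge comes from the whole oocyte. Without a cushion, peeled membrane can lie close enough to the coverslip that local voltage and ion concentrations lag, with little sign in the total current.

The quickest test is to record from unpeeled oocytes, or raise one on a thin spacer and use a longer working distance objective.

- If the component shrinks or speeds up, restricted access is likely. A fast voltage dye such as di-8-ANEPPS in the original geometry will show whether the lag is electrical. Coat clean glass for 30 minutes with polyethylenimine (molecular weight about 750,000, about 8.6 mg/mL in saline at pH 7.4), then rinse extensively. Despite its positive charge, it forms a hydrated, conductive cushion thin enough for TIRF. Some lag may remain, so recheck with the dye, or take kinetics from the free surface.
- If it persists, a real conformational step carrying little charge becomes likely. Look for saturating voltage dependence and sensitivity to sodium replacement or a blocker, such as SKF-89976A for GAT1. Block alone won't exclude the contact problem.
- Slow charge could also be lost in baseline subtraction, because it produces little current. Integrate blocker-subtracted records over steps of at least 500 ms, check that on and off charge agree, and compare that integral with the fluorescence.

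I'd hold off adding a state to your model until the component survives in freely bathed membrane, ideally under cut-open clamp, where both signals come from the same region.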